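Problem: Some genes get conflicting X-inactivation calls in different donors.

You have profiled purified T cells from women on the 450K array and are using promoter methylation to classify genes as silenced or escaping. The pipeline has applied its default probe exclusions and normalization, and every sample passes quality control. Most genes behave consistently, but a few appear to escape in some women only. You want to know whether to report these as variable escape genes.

First, check whether your polymorphic-probe list contains any X probes. Join its IDs to the array manifest and count unique probes on each chromosome. Zero on X means missing coverage. The Chen 2013 polymorphic list, for example, has no X or Y entries, so a pipeline can discard thousands of probes while leaving every variant-affected X probe in place. A donor's genotype can then pass for escape, and the overall exclusion rate gives no warning.

Then work through these steps:

1. Refilter with a recent annotation that demonstrably includes X, ideally covering each probe's last five bases and extension site. At a minor allele frequency above 1%, expect to lose roughly 150–180 of the 11,232 X probes. A Y count of zero to nine is normal. Lists define polymorphism differently, so their totals do not establish how many probes are truly affected. For donors from underrepresented populations, also inspect fluorescence intensities for genetic artifacts.

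2. Count the cross-reactive list separately. Expect about 800–1,300 X and 115–175 Y probes. Chen's cross-reactive list does cover both chromosomes, so a merged exclusion file can hide the gap.

3. If the dataset also includes samples carrying a Y, assess Y detection p-values and variability in those alone. The others measure background and can make most Y probes fail. Bead counts and X detection can stay pooled.

4. Consider excluding repetitive elements and cancer-testis gene promoters. The latter are typically methylated regardless of inactivation. Check alignment specificity for hits in retained repeats or the X-transposed region.

5. Tabulate losses by chromosome after each filter, investigating unexpected zeros and near-total losses. Report each list's reference version, frequency threshold and actual removals.

Now repeat the classification. Describe any earlier calls made with a list lacking X entries as unfiltered for polymorphisms.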